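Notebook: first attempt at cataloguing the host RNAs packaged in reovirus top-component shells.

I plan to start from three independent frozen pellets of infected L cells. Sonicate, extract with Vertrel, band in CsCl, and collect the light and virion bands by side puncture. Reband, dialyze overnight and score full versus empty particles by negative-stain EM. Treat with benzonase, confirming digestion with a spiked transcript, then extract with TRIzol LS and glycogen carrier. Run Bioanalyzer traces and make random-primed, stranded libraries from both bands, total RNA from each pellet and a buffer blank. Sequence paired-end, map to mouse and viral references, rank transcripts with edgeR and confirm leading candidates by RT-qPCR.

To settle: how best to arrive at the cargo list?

A host RNA belongs on the cargo list only if it lies inside a shell, so the question is what else could survive this purification. Free RNA is a modest concern. Dialysis removes the cesium chloride that would inhibit benzonase, and the spiked transcript confirms digestion. Reagent contaminants should appear in the buffer blank, while rebanding and EM address carryover of full virions.

RNA protected by host protein is harder to dismiss. Top component bands at roughly 1.30 g/mL, close to the density of protein itself. Free ribosomes are much denser, and Vertrel removes much of the membrane material, but protein-rich assemblies such as vaults could accompany the shells through both gradients. Their RNA might resist benzonase even as the naked spike disappears. Because the shells contain little RNA, contamination too slight to notice by EM could supply many of the reads. The virion band comes from a different density, the blank contains no cellular material, and RT-qPCR would confirm a contaminant as readily as cargo.

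The choice of comparison also matters. Viral genomes dominate virion RNA, so host transcripts could look enriched in top component even if both particle types carried equal amounts. Total RNA from the matching pellet is the better reference for selective enrichment, although it cannot establish enclosure.

The plan should go ahead with one addition: process matched mock-infected pellets identically, collecting the top-component position by density even if no band is visible. Adding equal amounts of an external RNA standard at extraction makes that comparison quantitative. List transcripts that consistently exceed both the mock fraction and the blank, then rank them against total RNA. Co-purification is a credible risk of uncertain size, and since infection could itself induce host particles, the survivors are best described as strong candidates for packaging.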